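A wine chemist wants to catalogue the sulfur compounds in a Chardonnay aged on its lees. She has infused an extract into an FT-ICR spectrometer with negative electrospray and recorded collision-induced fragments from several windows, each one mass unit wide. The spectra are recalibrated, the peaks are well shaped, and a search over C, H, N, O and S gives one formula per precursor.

Test measured mass differences against phosphorus, chlorine and fluorine losses before filtering fragments by formula. The reason begins with peak width, m/R: at m/z 300 and resolving power 300,000, compositions within about 1 mDa merge, often symmetrically. Each merged ion still sheds its own atoms. Hence Δm = precursor m/z − product m/z can match, within about 0.2 mDa, a loss that the assigned formula cannot supply and a subformula filter would delete. If such matches recur above decoy rates, especially for CHOS peaks, reassign with those elements. Matches are only suggestive, so check at higher resolution.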